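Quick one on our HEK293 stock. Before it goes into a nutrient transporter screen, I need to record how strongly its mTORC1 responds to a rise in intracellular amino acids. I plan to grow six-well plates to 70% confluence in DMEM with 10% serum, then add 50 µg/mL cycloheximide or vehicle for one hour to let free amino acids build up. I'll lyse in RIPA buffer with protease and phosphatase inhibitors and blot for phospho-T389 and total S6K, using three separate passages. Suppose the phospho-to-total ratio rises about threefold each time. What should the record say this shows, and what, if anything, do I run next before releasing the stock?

The readout is sound. T389 is a direct mTORC1 site, the lysis conditions should preserve it, and total S6K is stable enough that an hour without translation should not shrink the denominator appreciably. Three passages are adequate for a stock record. Full medium and serum could leave little room for further activation, but a reproducible threefold rise would dispose of that objection.

The weakness is attribution. Cycloheximide can raise free amino acids by stopping their consumption, but it also stops the replacement of short-lived proteins. These include REDD1, an mTORC1 inhibitor that turns over within minutes and acts through the TSC complex. An hour is ample time to lose it, so S6K phosphorylation could rise even in cells with poor amino acid sensing. How much this contributes in your stock is unknown. Neither the vehicle control nor replication separates the two routes, and the distinction matters because a transporter screen depends on the amino acid route.

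The obvious additions would not rescue the claim. Rapamycin would confirm mTORC1 dependence under either explanation. Measuring intracellular amino acids would show that they rose without showing that they caused the signal, and a REDD1 blot has the same limitation. Changing amino acid supply directly avoids the translation block and uses the same antibodies. It also includes uptake, which is relevant to your screen. Serum must be dialyzed and held constant so that it supplies neither stray amino acids nor a second stimulus.

Record the result as "cycloheximide raises S6K T389 phosphorylation about threefold; amino acid contribution undetermined." I am confident this design cannot isolate that contribution. Before release, run 50 minutes of amino acid withdrawal followed by 15 minutes with or without add-back, across three passages, in constant dialyzed serum without cycloheximide. Release the stock on a reproducible rise, and record that as its amino acid response.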